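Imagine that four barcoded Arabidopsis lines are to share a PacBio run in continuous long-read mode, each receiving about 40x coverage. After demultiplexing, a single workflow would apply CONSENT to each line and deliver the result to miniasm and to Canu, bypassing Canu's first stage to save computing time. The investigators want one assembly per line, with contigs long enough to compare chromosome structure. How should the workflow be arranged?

Begin with how the reads arise. Each is an error-prone copy of one DNA molecule. Barcoding only determines which line it belongs to, so the design yields four ordinary 40x assembly problems.

A corrector aligns overlapping reads and rewrites each from their consensus. Along the way it may shorten, split or discard reads. An assembler then decides which of the surviving overlaps to trust, according to its own rules. Contiguity thus depends on the pairing of corrector and assembler, and read accuracy alone cannot predict it.

The proposed Canu pairing is a bad one. In Arabidopsis, CONSENT reads with Canu's correction disabled give less than a tenth of the NGA50 obtainable from raw reads, and about a third of the assembly disappears. Lost coverage or ill-fitting Canu settings may be responsible. Miniasm handles the same reads far better, so it cannot vouch for them. The procedure follows from this.

1. Send each line's raw reads to Canu with correction enabled. This is the essential change, and it prevents both losses.

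2. Treat miniasm as a separate decision. Many correctors fragment its Arabidopsis assemblies, although this is not established for CONSENT, so build one assembly from corrected reads and one from raw reads.

3. Polish the raw-read miniasm assembly. Miniasm joins pieces of reads without computing a consensus, so its contigs inherit their errors.

4. For expected genome size G, calculate T/G and L/G, where T is total assembly length and L is the length in contigs over 50 kb. If either ratio is far below one after external correction, return to raw reads before tuning.

5. Calculate NGA50 and base accuracy as well. A 5 Mb contig and fifty 100 kb contigs contribute equally to T and L, so those sums can miss severe fragmentation.

For each line, carry forward the complete pipeline that gives the longest aligned blocks with adequate base accuracy.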